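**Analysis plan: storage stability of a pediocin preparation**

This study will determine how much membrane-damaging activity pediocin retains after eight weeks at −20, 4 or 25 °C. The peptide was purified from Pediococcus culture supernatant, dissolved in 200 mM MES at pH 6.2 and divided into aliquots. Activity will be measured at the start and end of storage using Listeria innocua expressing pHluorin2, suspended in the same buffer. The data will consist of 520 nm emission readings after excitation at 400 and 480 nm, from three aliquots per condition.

The signal arises when pediocin permeabilizes sensor cells and their cytoplasm equilibrates with the mildly acidic buffer. This shifts pHluorin2 excitation away from the 400 nm peak and toward the 480 nm peak, lowering the ratio between them.

Crude, acidic supernatants with abundant lactate can destroy that two-peaked shape, and they call for neutralization and a check of the spectrum. The material here is purified peptide in the assay buffer, so it introduces neither acid nor a lactate load. The standard two-wavelength analysis will therefore be used.

**Exposure.** Each aliquot will be serially diluted twofold in assay buffer, combined 1:1 with sensor cells and incubated for 30 minutes. Every plate will carry cells with buffer alone as the intact reference, cells with 10 µg/mL nisin as the fully permeabilized reference, and cell-free blanks.

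**Plate acceptance.** The two references must be clearly separated relative to the scatter among their replicates. Plates that miss this criterion will be repeated.

**Calculation.** After blank subtraction, the ratio for each well will be R = F400/F480. It will be scaled to the references on the same plate as percent intact = 100×(R − Rnisin)/(Rbuffer − Rnisin). A decrease will be interpreted directly as membrane damage.

**Primary outcome.** A sigmoidal curve of percent intact against log nominal concentration will be fitted for each aliquot to estimate C50, the concentration giving 50% intact. Retained activity will equal 100 times the starting C50 divided by the C50 after storage. Where a curve never reaches 50%, retained activity will be reported as an upper bound.

**Reporting.** Individual values and geometric means will be presented for each temperature. Any apparent loss will be confirmed with a freshly prepared dilution series. Conclusions will be restricted to membrane activity against this sensor, over the concentrations and storage period examined.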